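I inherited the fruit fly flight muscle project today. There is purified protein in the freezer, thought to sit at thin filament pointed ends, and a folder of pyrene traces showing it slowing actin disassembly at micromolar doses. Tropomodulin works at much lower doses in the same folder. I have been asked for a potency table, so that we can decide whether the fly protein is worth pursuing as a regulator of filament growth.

Stopping subunits from arriving and stopping them from leaving are separate activities, and the first can take 100 to 250 times less protein. My folder covers only departure. Tropomodulin does both at around 0.1 to 0.2 µM, but I cannot assume the fly protein is so evenhanded. A table made today could have the growth ranking backward.

So elongation comes first. I will incubate the protein with 0.8 µM F-actin seeds carrying 8 nM capping protein, add 2 µM monomers (8% pyrene) in polymerization buffer, and take initial slopes. My most important choice is the range. If I stay near the old doses, everything may be saturated. I will start at low nanomolar and go up through micromolar, extending until I have points on both sides of the midpoint.

Next I will redo disassembly with the same preparation. That means polymerizing 10 µM actin (20% labeled) with 0.1 µM capping protein, incubating with the fly protein, diluting below the pointed-end critical concentration of about 0.6 µM, and fitting single exponentials. Tropomodulin goes through both assays too.

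I will divide each rate by its own no-protein control and fit r = 1 − A·c/(K + c) against concentration c, obtaining maximal inhibition A and midpoint K. My table needs two columns: apparent dissociation constant for growth and half-maximal inhibitory concentration for loss.

What could fool me? Tens of nanomolar protein cannot sequester much of 2 µM actin, but I will still test monomer binding by sedimentation velocity and confirm normal barbed-end growth on single filaments. I will also look for nucleation at high doses, since fresh barbed ends could conceal inhibition.

For cooperation, I can repeat the disassembly series with fixed, partly inhibitory tropomodulin. A lowered midpoint would suggest cooperative binding, while added protection alone would suggest coexistence.

The precedent is a single protein family in vitro, so ours may simply be weak. True affinity will need a direct binding experiment either way.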